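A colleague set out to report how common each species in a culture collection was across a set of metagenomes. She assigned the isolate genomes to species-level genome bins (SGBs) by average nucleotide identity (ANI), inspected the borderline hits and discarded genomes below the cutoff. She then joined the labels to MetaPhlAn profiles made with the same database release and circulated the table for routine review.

The matching release is necessary, but the join still assumes that MetaPhlAn reports each organism under its nearest whole-genome neighbour. Because detection rests on marker genes, all members of a bin may be reported elsewhere, however high their ANI. That species would look absent or inherit another's prevalence. Neither inspecting borderline hits nor adding a second whole-genome tool tests for this.

She should restore the discarded genomes and add a random handful from every assigned bin. Three to five is a reasonable start, though unvalidated. From each genome she should simulate a separate read set, at roughly tenfold coverage and the metagenomes' read length, and process it with the original MetaPhlAn version, database and settings.

A table of ANI labels against dominant profiler labels then guides the revision. Agreeing bins stand, bins with one consistent alternative take that label throughout, and mixed bins need every member profiled and judged. Restored genomes take whatever SGB the profiler assigns and are excluded only if it gives none.

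Finally, she should revisit frequently cultured species that never appear. If their own simulated reads go undetected, their abundance must be reported as unknown.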